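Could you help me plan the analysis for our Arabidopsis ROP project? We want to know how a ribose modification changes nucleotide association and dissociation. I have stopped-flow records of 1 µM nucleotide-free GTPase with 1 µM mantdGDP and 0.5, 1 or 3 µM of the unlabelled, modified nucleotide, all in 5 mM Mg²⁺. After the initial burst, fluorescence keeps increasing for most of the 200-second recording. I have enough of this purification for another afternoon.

Spend that afternoon finding out whether the late increase needs your nucleotide at all. Some empty GTPase may have to switch slowly into a binding-competent form. The evidence comes from modelling KRas and may not extend to ROP, but an overlooked switch would be counted as nucleotide release and could distort both rates.

First, collect 200 seconds with only protein and mantdGDP under identical conditions. Fit a numerically integrated one-step model. It already predicts a long tail at these concentrations, so look for fluorescence that keeps rising beyond it.

Next, let that result choose your scheme. If the control fits, use one reversible binding reaction per ligand. If it shows extra slow binding, also include reversible conversion between unavailable and competent protein, equilibrated before mixing. Try 75% competent initially and let the fraction vary.

Finally, fit the control and the three existing records with one set of constants, treating fluorescence as an offset plus scaled bound probe. Fix the probe's off-rate from a separate chase. Trust the modified nucleotide's rates only when all four curves are reproduced.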